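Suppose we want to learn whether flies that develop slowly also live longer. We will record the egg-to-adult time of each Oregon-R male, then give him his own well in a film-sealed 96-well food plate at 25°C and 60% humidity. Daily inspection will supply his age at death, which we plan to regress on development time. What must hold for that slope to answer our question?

In a simple model, let L be the lifespan a male would reach under good care, and H the age at which his housing would kill him. We observe T = min(L, H). Regressing T on development time stands in for regressing L only if H seldom comes first.

Weekly plate changes undermine that condition, since Oregon-R males survive four weeks less well with them than with changes every 2–3 days. The slope could then partly describe tolerance of the plate. Adding flies would only estimate that mixed slope more precisely, and 24- or 48-well plates do not remove the losses.

We must therefore delay H by moving every male to a fresh plate every 2–3 days, keeping his well position so that his two measurements stay linked.

Better survival at four weeks does not establish that T equals L throughout life, so we also need a reference. We will change plates three times weekly, follow brothers in ordinary vials, and use individually labeled vials for the regression if the plated males live less long.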